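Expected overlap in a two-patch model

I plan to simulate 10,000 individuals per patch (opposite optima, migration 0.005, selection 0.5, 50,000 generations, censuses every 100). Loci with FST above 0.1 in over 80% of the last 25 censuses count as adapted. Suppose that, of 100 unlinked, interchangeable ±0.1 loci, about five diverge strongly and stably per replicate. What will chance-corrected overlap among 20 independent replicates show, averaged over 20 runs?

With interchangeable, unlinked loci, which ones diverge depends on chance early mutations and drift. Each independent replicate therefore draws about five loci at random from 100, and two replicates share roughly 5 × 5/100 = 0.25 loci. That is exactly the overlap the chance correction subtracts.

Could the FST cut-off distort this? It would have to favour the same loci across replicates, but it treats all 100 alike. Strong, stable divergence also lies well above 0.1, so moving the threshold modestly would barely change the lists.

Your chance-corrected overlap will average approximately zero, with individual runs scattering slightly above and below. Adaptation will recur, but through loci shared no more often than chance predicts.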